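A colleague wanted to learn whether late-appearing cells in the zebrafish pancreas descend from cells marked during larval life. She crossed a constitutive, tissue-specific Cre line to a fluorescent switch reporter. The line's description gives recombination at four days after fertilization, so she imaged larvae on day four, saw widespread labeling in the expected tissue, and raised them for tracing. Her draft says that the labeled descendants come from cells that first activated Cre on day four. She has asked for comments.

The images support labeling by day four, but they cannot establish when it began. A published date depends on the ages inspected and the sensitivity of detection. Because the switch is permanent, cells marked much earlier would also be fluorescent, and the descendants could trace to an earlier progenitor population.

Mouse AMH-Cre illustrates the risk. Although usually assigned to embryonic day 14–15, it can label essentially all Sertoli cells by day 12.5, about a day before a targeted protein disappears. Accounts from different labs disagree, and those timings cannot be transferred to fish, so she must test her own line.

She should examine days one, two and three, identifying the tissue with an independent marker and calculating the labeled fraction in each animal. If the youngest are already positive, she should go earlier. Cre-negative siblings will show background fluorescence, and PCR across the reporter cassette can detect excision before fluorescence builds up.

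She can then place labeling onset between the last negative and first positive ages. Until then, the draft should say "labeled by day four."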